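When do two negative results amount to only one? Mouse tissue making a long proline-arginine repeat protein can stain blank with antibodies against both the repeat and an attached tag, although denatured extracts contain it. Its shape possibly hides it. The antibodies differ, but both need access, and any shared requirement can produce matching false negatives.

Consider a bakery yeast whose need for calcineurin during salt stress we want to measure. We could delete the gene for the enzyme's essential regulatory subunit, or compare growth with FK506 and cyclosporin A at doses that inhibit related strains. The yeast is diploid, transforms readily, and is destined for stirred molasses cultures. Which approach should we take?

The second option also pairs different reagents with one requirement, so their agreement could reflect a single failure. The drugs correspond to the antibodies, and reaching calcineurin with enough binding partner corresponds to access. A shortfall would make the enzyme look dispensable. Unlike staining, however, this question concerns living cells, so an extract cannot settle it.

In tolerant Cryptococcus gattii, both inhibitors can understate dependence, probably through incomplete inhibition, and mutant growth on agar can understate it further. For bakery yeast these are suspicions, which deletion can test. Remove both gene copies in two independent lines. Compare them with the parent, with and without salt, on fivefold dilution plates and in triplicate shaken cultures. If the drugs have only mild effects, be prepared for deletion to do more harm, especially in liquid.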